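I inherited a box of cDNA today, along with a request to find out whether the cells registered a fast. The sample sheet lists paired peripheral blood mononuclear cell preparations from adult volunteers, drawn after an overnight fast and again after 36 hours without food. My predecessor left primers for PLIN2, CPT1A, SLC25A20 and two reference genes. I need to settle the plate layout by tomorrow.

Would these PPARα targets mislead me? They can in PBMCs from mice fasted for 24 hours, where I would look for decreases in Srebf1, Insig1 and Scd1 instead. But these donors are people, so the primers I have are appropriate.

I'll subtract mean reference Ct from target Ct, then subtract each donor's overnight ΔCt from the 36-hour value to get ΔΔCt. I expect 2^(−ΔΔCt) above one for all three genes. Findings vary between labs, so I'll check that a few pairs behave this way before running the box.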